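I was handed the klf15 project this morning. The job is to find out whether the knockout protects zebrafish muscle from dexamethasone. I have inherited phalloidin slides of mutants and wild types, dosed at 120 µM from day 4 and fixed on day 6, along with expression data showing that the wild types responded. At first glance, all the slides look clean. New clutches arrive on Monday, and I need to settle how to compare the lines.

If the treated wild types have no torn fibers, I have no way to see protection. Scoring more of these slides will just give me more zeros. Fish this age spend much of their time motionless, so perhaps their weakened fibers never get pulled hard enough to let go.

I need them swimming before I fix them. When dosing ends, I'll hold them at 39 °C for one hour, with a thermometer in the medium. Tricaine must wait until that hour is over. Then I'll note deaths, anesthetize, fix straight away, and count recoiled fibers on coded slides. Both lines get drug and vehicle, each with a matching dish at 28.5 °C.

Those settings aren't well established, so my first clutch goes to a pilot. I want modest tearing in dosed wild types and almost none with vehicle, and I'll cut the time if fish die.

Could the knockout fool me by swimming less? It could, so I'll film the dishes. Heat also stresses proteins, which means I can claim only resistance to detachment under this challenge.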